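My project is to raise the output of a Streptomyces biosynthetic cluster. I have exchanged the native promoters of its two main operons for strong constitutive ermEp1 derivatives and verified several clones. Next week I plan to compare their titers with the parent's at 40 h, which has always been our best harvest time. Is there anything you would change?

Your 40 h harvest was chosen under the native promoters. The replacements may delay production by roughly half a day and prolong it by days, making good clones look poor. Evidence for this is limited, so check your own strains. Measure product and dry biomass in triplicate every 12 h for at least 96 h, adding points between 12 and 30 h. Continue to a plateau and compare each strain, including the parent, at its own optimum. Assess promoter timing, strength and balance separately, since two strong promoters can lower total output.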